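Yeast size screens are meant to find genes that restrain division, often by measuring how much volume a newborn cell adds before committing to divide. Yet a slow grower adds less in the same time, and so appears to have lost a brake.

Perception experiments compare how accurately people sort briefly shown items by two rules. One rule can win merely by grouping the least visible items together, probably because seeing nothing then hints at the answer. In both fields, an unexamined trait contributes to the score and is mistaken for the property under study.

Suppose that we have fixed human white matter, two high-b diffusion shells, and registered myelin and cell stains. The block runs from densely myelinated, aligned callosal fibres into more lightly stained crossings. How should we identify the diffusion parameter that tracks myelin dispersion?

Dispersion has a companion here too. Myelin density, like growth rate or visibility, affects the measurement in its own right. In macaque tissue, its small effect on the spherical mean makes a regression on dispersion alone point to extra-axonal space replacing axons. In human tissue, that is a suspicion to test.

Since both traits vary continuously, separate them by joint regression. Compute stained area fraction and structure tensor dispersion for each stain. Fit each shell's mean and anisotropy on all four centred metrics, with an intercept, and score candidates against the myelin dispersion slopes. Then repeat with dispersion alone. If the winner changes, prefer the adjusted one, provided that its predicted pattern matches the measured one.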